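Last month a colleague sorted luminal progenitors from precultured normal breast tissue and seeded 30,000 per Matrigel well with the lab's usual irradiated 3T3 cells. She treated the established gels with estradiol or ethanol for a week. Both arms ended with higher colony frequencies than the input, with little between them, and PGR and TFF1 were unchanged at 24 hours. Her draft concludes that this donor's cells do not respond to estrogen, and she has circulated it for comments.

The conclusion is premature, chiefly because the ethanol arm rose above input. Feeders by themselves can bring progenitor frequency to almost twice its starting value, hiding a hormone effect of similar size.

She should repeat the experiment with 50,000 progenitors and no fibroblasts per 50 µL gel, a density at which they can maintain themselves. Under phenol red-free conditions, a week with pituitary extract should precede an extract-free week of ethanol or 10 nM estradiol, each with or without 500 nM fulvestrant. Identical colony assays on feeders follow. A steady baseline and a gain that fulvestrant removes would demonstrate a response.

Her two flat transcripts do not settle the matter either. Estradiol induces PGR in most normal breast cultures, though not in everyone's hands. She should rest spare gels for 48 hours in 5% charcoal-stripped serum, then assay PGR, GREB1, H19 and ESR1 after 24 hours of treatment, ideally also after seven days.

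Evidence for feeder masking is sparse and other groups' findings are mixed. Parallel feeder wells with equal progenitor numbers would test it in her cultures.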